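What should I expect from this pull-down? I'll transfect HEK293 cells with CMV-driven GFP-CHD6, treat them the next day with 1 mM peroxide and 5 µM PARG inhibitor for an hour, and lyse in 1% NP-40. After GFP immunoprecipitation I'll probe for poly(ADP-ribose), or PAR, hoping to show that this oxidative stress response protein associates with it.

Consider what a strongly expressed bait does before you lyse. If it acts upstream of its own ligand, it can turn down production, and even a tight binder comes out empty-handed.

Your promoter will give excess CHD6, which greatly reduces the PAR made after peroxide, probably through changes in antioxidant defenses. Your inhibitor can preserve only the little that forms. So expect a weak or absent smear, which could easily be mistaken for lack of association.

Before spending resin, compare whole-lysate PAR between GFP-CHD6 and GFP-only cells, with and without peroxide, keeping the inhibitor in all four. If the rise is mostly gone, reverse the assay. Put biotin-PAR on streptavidin beads, add 2 mg of extract from unstressed transfectants for two hours at 4°C, wash, and probe for GFP. CHD6 and a GFP-CHD4 control should stay on PAR beads but not on biotin-only beads, and GFP alone on neither.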